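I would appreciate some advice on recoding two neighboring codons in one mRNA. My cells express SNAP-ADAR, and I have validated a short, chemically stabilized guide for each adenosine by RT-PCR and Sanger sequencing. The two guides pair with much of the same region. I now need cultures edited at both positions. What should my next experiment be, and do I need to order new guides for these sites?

Keep your current guides and combine them in one transfection, each at its validated dose. Overlap makes sequential delivery or a dual-site guide look necessary, but such guides seem to dissociate after editing, so both can use the same transcript in turn.

This has not been tested widely. Check it by pairing each guide with a non-overlapping, enzyme-recruiting guide at matched total dose and comparing G/(A+G) at each site. Stagger or redesign only if the overlapping combination specifically loses yield. If every partner lowers editing, titrate the dose instead.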